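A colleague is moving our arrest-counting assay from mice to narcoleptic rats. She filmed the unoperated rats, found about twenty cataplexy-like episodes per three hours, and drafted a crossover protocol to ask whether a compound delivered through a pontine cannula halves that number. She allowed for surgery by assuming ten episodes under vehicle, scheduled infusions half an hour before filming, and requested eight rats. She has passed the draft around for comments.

The weakest assumption is the ten control episodes. In narcoleptic mice, a pontine cannula combined with vehicle shortly before recording can leave only about a twentieth of the original count, although intraperitoneal saline has little effect. The evidence is narrow even in mice, and whether rats respond alike needs checking. Still, the draft should be able to survive that outcome.

She should first replace ten with one, or 5% of baseline, and also examine 0.4 and two, which are 2% and 10%. Many control recordings may contain nothing. Next she should film pilot rats before implantation, after healing with no infusion, and after vehicle. Those stages distinguish the effect of the implant from that of dosing, and the last supplies her real planning rate.

If episodes nearly vanish, only large increases will be easy to detect. Her suppression question then has to wait until control counts are higher. She could pilot longer recovery, habituation, remote infusion or palatable food, though none is an established remedy.

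For 80% power at a two-sided 5% level, the number of animals is n = 7.85 × [1/m + 1/(Rm)] / (ln R)², with m the expected vehicle total per rat across sessions and R the rate ratio. A halving takes about five rats at m = 10, but about fifty at m = 1. Negative binomial simulation using the pilot counts will show how much further session variability raises this.

In the final experiment, each rat should receive compound and vehicle in random order, four or five days apart. She should show the preoperative rate beside both, since any rise that stays below it might partly undo procedural suppression. Scoring wheel running and inactivity will expose broader behavioral effects. Episode length needs its own analysis, and its relative standard error of roughly 1/√N means that four episodes leave about 50% uncertainty.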